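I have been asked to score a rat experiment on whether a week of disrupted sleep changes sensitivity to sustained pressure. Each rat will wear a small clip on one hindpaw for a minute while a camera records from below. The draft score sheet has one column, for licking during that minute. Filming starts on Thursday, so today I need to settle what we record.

That column could mislead me. A rat in more pain might shake its paw so much that it licks less, and I would report analgesia. This concern rests on limited mouse evidence, so I will plot shaking against licking for each rat. I will time both behaviors as main outcomes, then score licking for five minutes after removal, checking in pilots that controls settle sooner. More shaking with lingering licking will mean a heightened response, even if licking under the clip drops. Relief requires less responding, no replacement behavior and normal movement.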